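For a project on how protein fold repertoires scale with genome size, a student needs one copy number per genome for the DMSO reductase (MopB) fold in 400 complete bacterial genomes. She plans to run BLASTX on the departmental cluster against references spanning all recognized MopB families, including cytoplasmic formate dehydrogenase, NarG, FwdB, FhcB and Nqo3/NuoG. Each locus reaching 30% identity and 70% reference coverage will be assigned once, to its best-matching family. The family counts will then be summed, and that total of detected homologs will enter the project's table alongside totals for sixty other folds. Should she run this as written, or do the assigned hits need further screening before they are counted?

Picture one locus on its way from the genome to the table. BLASTX first translates the DNA in all six frames, so a missing or mistaken gene annotation cannot hide it. The genomes are complete, which removes most concern about genes broken across contigs, and the references give every recognized family a chance to match.

The locus then meets the thresholds. An unrelated protein could resemble a reference through an accessory domain, as some hydrogenase subunits resemble the iron-sulfur region of NuoG. That region makes up only about a third of the reference or less, however, so such a match fails the 70% coverage rule. Reaching 30% identity across most of one of these long proteins is strong evidence of a shared fold. Some very divergent members and short remnants will be discarded here, but the total is described as detected homologs, and screening the survivors could not recover those losses anyway.

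Next the locus receives a family name. Related families can be hard to separate by best match, so a formate dehydrogenase might land in a neighbouring group. Follow that mistake into the sum, though, and it disappears, since one family loses a count and another gains it. Matching several references cannot inflate the total either, because each locus is assigned only once.

The remaining temptation is to check for catalytic residues, cofactor binding or the expected neighbouring genes. Those checks would matter if she were counting working molybdenum or tungsten enzymes. But NuoG and FhcB retain the fold without that cofactor, and they belong in a fold census. Filtering by function would throw away true members and make this total less comparable with the other sixty.

She should run it as written and sum the assigned hits without further screening. I am confident this gives a sound count of detected MopB homologs for her table.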